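Dear student,

A hasty reader would dismiss T cells if infected mice survived about normally without both major subsets. Yet removing either subset alone can lower survival. The reason is unknown, although one subset may become harmful without the other's restraint.

It is equally easy to blame a receptor's core when it displays badly on yeast. Trimming a short hydrophobic stretch beside the membrane can improve display, probably by reducing aggregation. These cases share only a pattern, in which a part behaves differently according to its company.

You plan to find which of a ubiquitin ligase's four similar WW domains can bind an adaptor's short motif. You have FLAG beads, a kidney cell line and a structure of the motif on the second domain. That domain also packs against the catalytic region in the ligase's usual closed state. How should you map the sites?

Your candidates are tied together in one fold, so removing any of them may change the availability of the others. The second domain could be restraining its fellows, as a T cell subset might, leaving the intact ligase to underperform like the untrimmed receptor. A deletion series could therefore clear a true site.

In talin, another self-inhibited protein with repeated domains, deleting a proven site can increase recovery, possibly by uncovering others. Suspect that your wild-type baseline is masked too, and test the domains apart. Model the motif against each with AlphaFold Multimer, trusting the ranking only if a known binder and non-binder separate. Then do pulldowns with short fragments covering the known site, the candidates and a predicted non-binder. Confirm that mutating the motif abolishes each positive.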